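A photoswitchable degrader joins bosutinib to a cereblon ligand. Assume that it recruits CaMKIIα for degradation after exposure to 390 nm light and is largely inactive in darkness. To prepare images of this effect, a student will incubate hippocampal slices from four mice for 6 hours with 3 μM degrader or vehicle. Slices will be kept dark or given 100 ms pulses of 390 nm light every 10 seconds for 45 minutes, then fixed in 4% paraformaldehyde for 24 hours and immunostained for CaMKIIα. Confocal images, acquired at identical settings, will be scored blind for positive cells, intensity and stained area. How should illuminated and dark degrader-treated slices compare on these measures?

Your images will report how much antibody-accessible CaMKIIα remains in the optical section. Degradation would lower that signal, but so could dead cells or general protein loss. If nothing were degraded and the tissue stayed healthy, illuminated and dark slices should look alike, because inhibiting the kinase does not remove its epitope.

For toxicity to imitate degradation, it would have to remove a sizeable share of neurons or their protein within 45 minutes, and only after illumination. The pulses total just 27 seconds, a 1% duty cycle, which should be mild at ordinary photoswitching intensities. Both degrader groups share the six-hour drug exposure, and cereblon recruitment acts on bound proteins without triggering wholesale proteolysis. Bosutinib may bring in some other kinases, but their loss is unlikely to empty or destroy neurons that quickly. Your illuminated vehicle slices will reveal any effect of light alone, and a nuclear stain with an unrelated neuronal marker would confirm that the cells remain.

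The other consideration is whether enough protein disappears to be seen. CaMKIIα is abundant and 45 minutes is short, so complete clearance is unlikely. However, the compound is already loaded, degraders act catalytically, and confocal imaging samples the outer tissue that both light and antibody reach best. Fixation is shared, so any epitope masking should affect the groups similarly.

I would expect illuminated, degrader-treated slices to show lower CaMKIIα intensity, a smaller stained area and fewer cells scored positive than their dark counterparts, which should resemble the vehicle slices. The reduction will probably be partial and clearest near the illuminated surface, so compare matched depths. Intensity is the most direct measure, while area and cell counts will fall as staining drops below threshold, without implying that neurons have been lost.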